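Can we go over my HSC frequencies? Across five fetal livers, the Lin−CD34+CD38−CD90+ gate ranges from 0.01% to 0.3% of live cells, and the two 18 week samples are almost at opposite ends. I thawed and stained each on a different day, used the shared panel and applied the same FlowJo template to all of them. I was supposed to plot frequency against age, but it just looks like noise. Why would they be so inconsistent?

My first suspect is the denominator. Fetal liver is mostly erythroid, and those cells survive processing and thawing so variably that a percentage of live cells can swing widely without any change in HSCs. Replot your existing files as a percentage of CD34+ cells. If the spread shrinks, use that measure, and check whether any samples were enriched or depleted before freezing.

Next is the fixed template. CD38 and CD90 are continuous, so small daily staining shifts move many cells across the gates. Overlay the five samples, check compensation, and reset the gates by one consistent rule, using FMOs where available.

Also look at whether the shared lineage cocktail contains CD33 or CD66c. Both are broadly expressed on second-trimester fetal liver CD34+ cells, so the lineage gate could be cutting into your HSCs. Gate CD34+CD38−CD90+ without it to see whether you are discarding different amounts from each donor. If the loss is appreciable, drop those markers from the cocktail or give each its own channel.

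Finally, check event counts. At 0.01%, 100,000 live cells gives only ten events, and you want at least 100.

If that doesn't resolve it, thaw all five together, stain with one master mix including CD45RA, and collect 1 to 2 million live events each. Include two vials from one donor to measure technical variation. Differences that persist may reflect donors or original tissue handling. I'd show individual points without a trend line, since five donors can't establish an age effect.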